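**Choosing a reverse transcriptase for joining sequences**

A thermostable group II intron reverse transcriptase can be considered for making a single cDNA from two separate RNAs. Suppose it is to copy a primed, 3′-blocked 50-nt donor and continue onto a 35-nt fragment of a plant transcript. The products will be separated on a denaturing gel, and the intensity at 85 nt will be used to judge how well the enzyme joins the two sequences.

Length alone cannot identify the second template. The related Ll.LtrB enzyme jumps between donor molecules despite a 3′ amino block, making cDNAs that migrate with the intended product. Whether a thermostable enzyme does likewise needs checking in your own reaction.

Run enzyme and primed donor with and without the plant RNA on one gel. If omitting it leaves negligible signal near 85 nt, use the band intensity. If appreciable signal remains, sequence the complete reaction's band and credit only products containing plant sequence, or state the intensity as an upper bound.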